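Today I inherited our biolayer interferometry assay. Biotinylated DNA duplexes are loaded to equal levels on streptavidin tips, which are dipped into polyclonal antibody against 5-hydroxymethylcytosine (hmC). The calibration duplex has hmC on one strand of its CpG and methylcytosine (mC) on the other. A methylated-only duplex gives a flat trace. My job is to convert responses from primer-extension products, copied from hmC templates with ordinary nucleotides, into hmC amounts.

My standard is hmC/mC, whereas my products are hmC/C. An antibody can bind the former well and hardly touch the latter, so this calibration could report almost nothing despite intact hmC. Extra antibody may not rescue it, and the flat mC/mC trace says nothing about whether mC helps from across the CpG. Since the precedent is a single polyclonal, I will run an antibody series on equally loaded, sequence-matched hmC/C, hmC/mC and mC/mC tips. If the first two differ while the third stays flat, the partner matters and this calibration cannot serve.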